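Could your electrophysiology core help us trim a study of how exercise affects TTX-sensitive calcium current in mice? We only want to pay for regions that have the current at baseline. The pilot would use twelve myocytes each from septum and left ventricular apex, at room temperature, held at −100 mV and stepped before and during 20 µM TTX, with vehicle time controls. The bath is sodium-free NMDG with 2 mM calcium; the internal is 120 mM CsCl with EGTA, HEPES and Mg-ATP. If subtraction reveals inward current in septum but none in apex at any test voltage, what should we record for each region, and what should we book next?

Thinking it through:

What does the subtraction contain? It contains every ion moving through TTX-sensitive channels, in either direction. I need to know whether that means calcium alone.

Could the protocol simply miss the channels? I doubt it. Holding at −100 mV keeps many available, and 20 µM TTX blocks most cardiac sodium channels. Vehicle controls cover rundown. Could leftover sodium mimic the septal current? With thorough perfusion in NMDG, that risk is small.

What about ions leaving the cell? The pipette holds 120 mM cesium, and the bath has none. Cesium passes through sodium channels poorly, but so does calcium, and cesium is sixty times more concentrated. Its net movement can only be outward. TTX would block both flows, so the difference trace shows calcium entry minus cesium exit.

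Would testing many voltages separate them? Not reliably. Negative steps favor calcium entry but open few channels. Stronger steps open more while increasingly favoring cesium exit. A modest regional difference in channel mix could therefore leave a net inward current in septum and hide it in apex. More cells would repeat the same bias. An outward difference current in apex at positive voltages would support this explanation, though it would not prove calcium entry.

I cannot say that apex has the current, but I think cancellation is plausible enough to make dropping it unsafe. I would record septum as having TTX-sensitive inward current consistent with calcium entry, probably underestimated. I would record apex as unresolved, with no net inward current detected using a cesium internal.

Next, book a short apex repeat with internal cesium replaced by NMDG, including a few septal cells as positive controls. Drop apex from the exercise study only if it stays negative while those cells respond.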